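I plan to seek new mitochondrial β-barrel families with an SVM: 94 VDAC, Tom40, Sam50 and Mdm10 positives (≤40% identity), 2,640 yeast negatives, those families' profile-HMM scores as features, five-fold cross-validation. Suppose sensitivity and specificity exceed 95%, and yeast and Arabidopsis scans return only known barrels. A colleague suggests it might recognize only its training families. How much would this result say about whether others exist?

The validation positives and the proteins being sought differ in more than novelty. Every positive belongs to a family represented by one of the profile HMMs, whereas a new family would, almost by definition, score poorly against all four. The SVM can separate its training classes simply by asking whether any HMM score is high. A new barrel would then resemble a negative.

Five-fold cross-validation does not expose this, because each held-out protein has relatives in the training folds. The 40% identity limit helps little, since profile HMMs routinely recognise homologues well below it. Building the HMMs from all the positives would add leakage, but rebuilding them within each fold would still measure only recognition of known families.

Shared barrel architecture might provide some transfer, particularly as VDAC, Tom40 and Mdm10 are related. However, an empty scan would be informative only if unrelated barrels usually crossed the threshold, and weak similarities in strand pattern are unlikely to do so when training rewards strong family matches. Any undiscovered barrels among the yeast negatives would also have been explicitly labelled for rejection.

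The colleague is therefore right: the result would say very little about whether other families exist, because the same output is expected either way. It supports only the absence of further readily detectable relatives. A useful test would withhold each whole family together with its HMM, with Sam50 the most demanding case, and also try bacterial barrels. Discovery would need family-independent features, such as strand amphipathicity and the β-signal, or predicted structures.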